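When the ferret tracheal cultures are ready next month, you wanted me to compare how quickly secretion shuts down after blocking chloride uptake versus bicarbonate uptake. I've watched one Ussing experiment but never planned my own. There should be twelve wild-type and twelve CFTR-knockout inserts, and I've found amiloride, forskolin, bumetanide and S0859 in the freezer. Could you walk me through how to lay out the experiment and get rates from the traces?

I'd give six inserts per genotype bumetanide first and six S0859 first, then add the other blocker. Compare rates using the first additions, and balance animals, days and chambers across groups. Practise on spares, including a DMSO control for rundown, or reserve two per genotype for that.

Use bicarbonate Ringer on both sides at 37 °C, gassed with 95% O2/5% CO2. Correct electrode offset and fluid resistance using a blank insert, then mount, clamp to 0 mV and settle for 20 minutes. Record every second.

Add 100 µM amiloride apically, then 10 µM forskolin, waiting for each plateau. Next add basolateral bumetanide (100 µM) to block chloride uptake or S0859 (30 µM) to block bicarbonate uptake. Allow 20 to 30 minutes, or until flat, before the second blocker. Use 1000-fold stocks and mark every addition.

Fit each decline to I(t) = plateau + A × exp(−t/tau), starting after any lag. The rate is 1/tau. Report lag, size of the drop and half-time too, since drug access also affects speed, and rely on half-time if the fit is poor.

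S0859 briefly raises current in human bronchial cultures, which can make inhibition look slower, so check whether yours do this, including the knockouts. If so, fit after the transient and confirm that tau holds with a later start. If it hides most of the decline, report only the final drop. Don't subtract knockout traces that settle below baseline, as that removes real inhibition.

Expect small forskolin responses in the knockouts, and report only amplitudes if there is too little decline to fit. Average inserts from the same ferret, because the animal is your biological replicate.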